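When success takes several steps, evidence from an early one tends to overestimate it.

Respiratory complex IV is often assessed by blotting a single subunit. In cells with defective mitochondrial ribosomes, that subunit can persist, possibly because it is long-lived, while its partners and the enzyme's activity decline.

Malaria infections in mosquitoes are often assessed by counting gut cysts. At high temperatures, however, many cyst-bearing insects never acquire parasites in their salivary glands. Each measurement confirms one requirement and takes the rest on trust.

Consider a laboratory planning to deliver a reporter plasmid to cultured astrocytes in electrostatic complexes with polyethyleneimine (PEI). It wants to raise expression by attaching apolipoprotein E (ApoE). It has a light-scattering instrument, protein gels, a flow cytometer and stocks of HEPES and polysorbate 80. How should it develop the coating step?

The convenient measurements concern assembly, and would miss any failure after it. An ApoE band, like the lone subunit, shows that one component is present. Well-sized particles, like gut cysts, still have a journey to complete. Optimizing these could select a coating that delivers nothing.

With siRNA polyplexes, the polysorbate precoat borrowed from solid nanoparticles can do exactly that: more ApoE binds and size and charge look normal, but uptake vanishes. For plasmid complexes, this is a suspicion that needs testing.

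The laboratory should begin with ApoE alone, at 12.5 µg/mL for one hour, and titrate against uptake and reporter expression. If plasmids behave like siRNA, PEI will gain little and a hydrophobic polymer more. Before adopting any surfactant, it should compare uptake with and without it, in the absence of ApoE.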